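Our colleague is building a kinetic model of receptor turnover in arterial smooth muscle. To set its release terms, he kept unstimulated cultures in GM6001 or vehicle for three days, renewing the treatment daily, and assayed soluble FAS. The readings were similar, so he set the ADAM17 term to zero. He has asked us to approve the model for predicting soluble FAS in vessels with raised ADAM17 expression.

Constitutive shedding measured over days can largely persist in GM6001 even when it depends on ADAM17. His zero is therefore unsupported, and it predetermines the prediction. This behavior is documented only narrowly, so he should test his own cells. He should deplete ADAM17 stably with two independent shRNAs, verify depletion before and after a 72-hour collection, and calculate 1 − (knockdown ÷ non-targeting control) from soluble FAS per cell. If both shRNAs reduce release, the term stays. Inhibition by TIMP-3, without inhibition by TIMP-1 or TIMP-2, would add support. Approval should wait for these measurements.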